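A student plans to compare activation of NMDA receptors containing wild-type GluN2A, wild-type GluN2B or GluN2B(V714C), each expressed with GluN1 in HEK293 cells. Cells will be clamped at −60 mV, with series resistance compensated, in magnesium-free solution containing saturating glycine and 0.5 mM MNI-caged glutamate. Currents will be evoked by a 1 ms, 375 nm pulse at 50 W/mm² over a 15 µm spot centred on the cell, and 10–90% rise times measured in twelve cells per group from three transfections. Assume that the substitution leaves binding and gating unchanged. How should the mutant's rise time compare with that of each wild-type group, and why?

I first need to know what sets the rise time here. With glycine already bound and magnesium absent, the sequence is photolysis, glutamate binding and channel opening. GluN2A receptors normally activate faster than GluN2B receptors, but I would see that clearly only if the first two steps are quick.

Could the flash release too little glutamate? It delivers 5 J/cm², or about 10¹⁹ photons per square centimetre. Even allowing for weaker absorption at 375 nm and a quantum yield just under 0.1, that should photolyse a large fraction of the cage in the spot, giving roughly a few hundred micromolar glutamate. With an association rate of roughly 5 × 10⁶ per molar per second, binding takes around a millisecond or less. Release would have to fall to a few tens of micromolar before binding rivalled gating, so there is about a tenfold margin. The 1 ms pulse and binding may slightly lengthen the fastest rises, but should not hide the subtype difference.

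I also wonder whether glutamate escapes too soon. Diffusion from a 15 µm spot takes roughly tens of milliseconds, much longer than binding, and the spot covers most of a HEK293 cell body. Membrane at the edges may add a small slow component, but this would affect all three groups and is unlikely to change their order.

I therefore expect GluN2B(V714C) to rise at essentially the same rate as wild-type GluN2B and more slowly than wild-type GluN2A. As rough estimates, I would put the 10–90% times at 10 to 15 ms for both GluN2B groups and 4 to 8 ms for GluN2A. The rise mainly reflects subunit-dependent gating steps after binding, and a cysteine that changes neither binding nor gating leaves the mutant with GluN2B kinetics.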